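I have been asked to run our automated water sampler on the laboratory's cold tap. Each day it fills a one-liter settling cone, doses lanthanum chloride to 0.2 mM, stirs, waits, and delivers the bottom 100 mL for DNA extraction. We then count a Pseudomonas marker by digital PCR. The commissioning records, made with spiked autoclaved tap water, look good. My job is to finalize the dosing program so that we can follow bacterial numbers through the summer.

The cone will now receive water that has never been autoclaved, and there lanthanum alone can fail to concentrate bacteria at all. Digital PCR would just count whatever happened to be in the bottom tenth.

So my main change is a dosing step ahead of the lanthanum, dissolving 1.68 g of sodium bicarbonate per liter to give 20 mM. Low alkalinity is the likely problem, though that is unproven. I can skip a pH controller, because adjustment between 7 and 9 does not restore capture.

After the lanthanum, I will program 20 minutes of mixing and 60 of settling, then homogenize the bottom fraction.

The evidence is limited and capture varies by species, so I will first spike fresh tap water with our organism and run replicates at 0, 10 and 20 mM bicarbonate. Multiplying concentration by volume gives the copies in each phase, and efficiency is 100 × bottom copies / (bottom copies + upper copies). Near 10% means no enrichment. I am aiming above 60%, and will switch to filtration if capture stays poor.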